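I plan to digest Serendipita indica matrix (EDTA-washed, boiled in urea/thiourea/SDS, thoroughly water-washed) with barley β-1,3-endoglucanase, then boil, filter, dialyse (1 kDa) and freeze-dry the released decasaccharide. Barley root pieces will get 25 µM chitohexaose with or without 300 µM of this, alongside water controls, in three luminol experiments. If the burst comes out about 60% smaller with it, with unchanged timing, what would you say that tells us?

Luminol reports the peroxide available to peroxidase, so the light reflects both its production and its removal. Could something carried over be dimming it? EDTA, thiourea and SDS could, but they are washed out before digestion, and dialysis further depletes small molecules, while boiling and filtering deal with the enzyme. Enough surviving to remove 60% of the signal is unlikely.

So I'd take a consistent drop across your three experiments to mean that the decasaccharide reduces the detectable chitin-triggered oxidative burst without delaying it. Unchanged timing fits normal perception with the peroxide being consumed, though weaker production could look similar. Adding the sugar to peroxide, peroxidase and luminol without roots would help separate those mechanisms.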